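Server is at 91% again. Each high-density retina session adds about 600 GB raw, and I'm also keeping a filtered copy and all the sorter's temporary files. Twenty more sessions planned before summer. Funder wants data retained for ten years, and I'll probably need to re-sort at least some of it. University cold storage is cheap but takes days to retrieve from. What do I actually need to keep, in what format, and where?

Keep the raw data, losslessly compressed, along with the final sorting results and whatever you need to reproduce them. The filtered copies and sorter temporary files can be regenerated, and deleting them for finished sessions should free half or more of the space those sessions occupy.

- Put the raw data in cold storage for the ten years, uploading right after acquisition. Twenty sessions is 12 TB, or roughly 4 to 8 TB compressed. I'd use Zarr with lossless WavPack or Zstandard through SpikeInterface. NWB with gzip is better if your funder or repository expects it. Ask whether the archive keeps two independent copies, and arrange a second if not.
- Keep spike times, templates, curation labels, quality metrics, stimulus files and triggers, electrode maps, gain, sampling rate, notes, code, and sorter settings and versions on the server, with a copy in the archive. These usually total a few GB per session.
- Use a scratch disk, ideally a 4 TB SSD, for the one or two sessions being sorted, and clear it after curation. Phy reads the raw or filtered binary to display waveforms, so finish curating before removing that file.

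Before deleting anything, check on one session that you can regenerate the filtered data and get a comparable sort. Before removing local raw files, confirm that decompression returns identical samples, verify the archive checksums, and do one trial retrieval. If you convert from a vendor format, make sure its metadata comes along.

Slow retrieval matters little if you request re-sorts in batches a week ahead. Keep compressed raw data locally only for sessions with doubtful sorts or those in your current paper. If re-sorting becomes frequent, a 16 to 20 TB external drive makes a cheap working copy.

Today, clear the temporary files from finished sorts first, which gives you room to compress. Then request the archive quota and ask whether you can prepay all ten years before the grant ends.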